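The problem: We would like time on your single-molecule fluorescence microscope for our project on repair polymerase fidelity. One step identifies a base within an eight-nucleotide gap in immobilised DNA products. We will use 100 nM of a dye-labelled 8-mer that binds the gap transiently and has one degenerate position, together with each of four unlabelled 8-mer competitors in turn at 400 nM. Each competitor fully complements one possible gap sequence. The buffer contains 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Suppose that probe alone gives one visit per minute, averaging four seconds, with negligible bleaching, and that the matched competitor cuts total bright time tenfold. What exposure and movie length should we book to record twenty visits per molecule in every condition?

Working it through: The tempting calculation is that tenfold less bright time means one four-second visit every ten minutes, so we take slow frames for 200 minutes. But bright time is frequency multiplied by duration, and you have only specified the product. Let's see whether we can assume that duration stays fixed.

Only a quarter of your probe matches, so 400 nM competitor is a sixteenfold excess over the relevant 25 nM. The probe occupies the gap about 7% of the time. An equally good competitor would therefore occupy it about half the time and cut brightness only twofold. A tenfold cut implies roughly 90% occupancy, so either the unlabelled strand binds considerably better or my estimate of effective probe concentration is too high. Both are plausible, but neither tells us how strands take turns.

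If the competitor can only enter empty gaps, visits stay at four seconds. However, an 8-mer frays at its ends, and a full-length competitor could enter there and displace it. I would expect high magnesium and crowding to help such encounters, while formamide loosens the duplex. Exchange can run both ways, giving shorter, more frequent visits at the same total brightness. If frequency stayed at one per minute, visits would last just 0.4 seconds. Slow frames would miss many of them, and a longer movie would not repair that bias.

Bleaching cannot explain the loss on your assumptions. Background from 100 nM dye does limit how fast we can image, but it gives us no reason to believe that visits stay long.

I think shortening is a substantial risk, though these numbers cannot establish it and results on the effect differ between laboratories. For length, pure blocking is the slow case. There, 200 minutes gives twenty visits only on average, whereas 300 minutes gets about 98% of molecules to twenty. Any competitor could be the matched one for a given molecule.

So book 100 ms exposures and provisionally five hours per competitor. Start with a known matched gap, measuring durations and waiting times separately, and cut the booking to about thirty mean visit intervals if exchange proves fast.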